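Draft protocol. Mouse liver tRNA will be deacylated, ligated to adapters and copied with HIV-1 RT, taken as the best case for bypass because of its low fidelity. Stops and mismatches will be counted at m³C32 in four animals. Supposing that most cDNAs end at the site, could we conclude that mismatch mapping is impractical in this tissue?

Comments. This argument lets one candidate's failure rule out all the others. That works only if it really is the best at the task, and leading on a different measure doesn't establish that. Here low fidelity is standing in for m³C bypass, so you might abandon a workable method over one enzyme's limitation.

ProtoScript II, though an M-MuLV derivative, stops less at m³C than HIV-1 RT, and mutates slightly more than either it or the m¹A-evolved RT-1306. The advantage is unexplained and may depend on buffer and sequence, so test it on mouse RNA before concluding anything.

1. Add a synthetic m³C control before ligation.
2. Copy with ProtoScript II in its supplied buffer, with 1 mM dNTPs and 10 mM DTT, at 42 °C for one hour and 35 °C for 16 hours.
3. Look for read-through with C-to-T changes, which should appear in both the control and the tRNA.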